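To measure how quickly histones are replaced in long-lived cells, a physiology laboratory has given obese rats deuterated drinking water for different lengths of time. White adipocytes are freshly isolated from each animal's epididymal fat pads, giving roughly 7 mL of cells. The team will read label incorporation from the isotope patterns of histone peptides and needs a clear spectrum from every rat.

Faint isotope peaks require adequate histone, and histone mass equals total protein multiplied by histone fraction. A cleanup step must be judged on both terms.

Call the protein obtained by acidifying whole adipocytes P. Roughly two thirds should be histone, because the cells have scant cytoplasm and acid leaves mainly basic proteins dissolved. Preparing nuclei beforehand may leave only P/2 or P/3. Even at perfect purity, that is less than 2P/3. The sensible order is thus acid first and fat removal second, with no nuclear isolation.

Cover the drained cells with 0.33 M H₂SO₄, initially volume for volume, and disrupt them straight away with five Dounce passes. Separate and discard the oil (250 × g, 10 minutes). Histones may lie in both lower fractions, so tumble these together for 2 hours at 4°C. Ultracentrifuge (100,000 × g, 60 minutes, 4°C) and bring the supernatant to 25% trichloroacetic acid.

These proportions are approximate and unconfirmed in rats. Before using labeled animals, compare H3 and H2B immunoblot signals in extract and whole-cell lanes representing the same number of cells.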